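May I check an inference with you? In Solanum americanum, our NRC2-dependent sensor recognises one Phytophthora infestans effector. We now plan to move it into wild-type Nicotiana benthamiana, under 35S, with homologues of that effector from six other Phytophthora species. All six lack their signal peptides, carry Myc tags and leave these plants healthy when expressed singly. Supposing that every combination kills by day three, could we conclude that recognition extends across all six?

Effector toxicity is the obvious objection, but your homologues are harmless by themselves.

What remains is that every spot couples a receptor to another species' signalling proteins. An unfamiliar coupling can be permanently on, and something that is always on looks as though it responds to everything. Your sensor and the plant's NRC helpers could produce all six deaths between them, making a narrow receptor seem broad.

Transferred sensors can activate N. benthamiana's own NRCs without any effector, and changing to a weaker promoter may leave that intact. Infiltrate yours alone into wild type and nrc2/3/4. If wild type stays healthy, your reading is reasonable. If only wild type dies, repeat the panel in the knockout with a donor helper. S. americanum NRC2 is the first to try, provided it proves quiet with the sensor and supports the response to your original effector. Co-deliver sensor, helper and each homologue at an OD600 of 0.2. Count a homologue as recognised only when that spot dies, while both the effector-free mixture and one substituting an unrelated sensor stay green.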